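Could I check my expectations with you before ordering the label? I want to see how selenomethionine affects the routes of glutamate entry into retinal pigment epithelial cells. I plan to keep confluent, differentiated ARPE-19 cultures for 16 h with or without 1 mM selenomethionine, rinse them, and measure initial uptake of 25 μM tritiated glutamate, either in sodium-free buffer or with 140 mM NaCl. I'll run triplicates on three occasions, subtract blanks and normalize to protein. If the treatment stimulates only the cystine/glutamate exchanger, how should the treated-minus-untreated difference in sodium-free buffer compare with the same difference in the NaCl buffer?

Labelled glutamate in the buffer has two main ways into these cells. The cystine/glutamate exchanger, system xc-, needs no sodium and operates in both buffers, while the excitatory amino acid transporters contribute only when sodium is present. Uptake without sodium is therefore mainly exchange, and uptake in NaCl is exchange plus sodium-dependent transport. If treatment leaves the latter unchanged, it cancels on subtraction.

Before entry, the two routes share a pool of label, so sodium-dependent uptake could deprive the exchanger of substrate. This would require consumption of a sizeable fraction of the glutamate, whereas a short incubation typically removes a few percent at most. Competing cystine from the culture medium and extracellular selenomethionine are removed by the rinse.

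After entry, the label could be metabolized or exchanged back out. Conversion to glutamine or glutathione leaves the tritium in the cell, where it is still counted. Loss by efflux or as tritiated water would matter only if a substantial share escaped before the stop. During initial uptake, the tracer is diluted into a millimolar internal glutamate pool, so little leaves. That large pool also means that extra glutamate entering with sodium should barely alter the drive for exchange. Cold washes then remove external label, the blank corrects for what remains bound, and protein normalization accounts for the amount of cell material.

The treated-minus-untreated difference should therefore be about the same in both buffers, in absolute units such as pmol/mg/min. The fold increase will be smaller in NaCl because its baseline is higher. For illustration, a rise from 100 to 300 without sodium would correspond to a rise from 250 to 450 with it. The calculated sodium-dependent component should be unchanged, and the design is suitable for testing this.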